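A spare mechanism can make a broken one invisible. When a protein holds its partner through two contacts, a mutation may abolish one while the partners still purify together. The mutant passes its binding control, and the loss emerges only when each contact is tested separately.

Normal growth can be equally deceptive. Cells whose kinase has been mutated to resist a drug may thrive although the enzyme is weaker, probably because another kinase compensates. The weakness shows when its own substrate is examined.

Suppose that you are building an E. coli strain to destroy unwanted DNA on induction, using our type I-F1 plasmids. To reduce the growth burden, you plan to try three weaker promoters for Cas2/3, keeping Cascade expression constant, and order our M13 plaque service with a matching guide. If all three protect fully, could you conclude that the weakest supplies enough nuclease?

You would be turning down one contributor while measuring something another can sustain. Cascade is the intact contact, and protection is the reassuring growth. You could adopt a strain that degrades nothing.

Cascade from this system stops M13 plaques by itself, so full protection would not show that Cas2/3 is active, whatever its expression level. Please request transformation with a multicopy protospacer-and-PAM plasmid instead. We report non-target divided by target colonies per microgram from three independent experiments. Send your original strain and a Cascade-only version as well, because Cascade causes some plasmid interference unaided. Accept a promoter only if it clearly outperforms that version.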